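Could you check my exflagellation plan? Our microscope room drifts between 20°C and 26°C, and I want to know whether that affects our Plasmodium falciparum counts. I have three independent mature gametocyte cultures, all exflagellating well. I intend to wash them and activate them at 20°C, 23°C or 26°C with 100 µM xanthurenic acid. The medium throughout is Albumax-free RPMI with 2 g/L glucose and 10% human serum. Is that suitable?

Yes, keep your usual medium. Serum at 10% becomes a problem when you are trying to withhold glucose, because it supplies about 500 µM, enough for full exflagellation. That experiment calls for about 0.1% serum, since omitting it altogether makes counts erratic. Every tube of yours deliberately contains 2 g/L glucose, or 11.1 mM, so the serum's contribution hides nothing.

Wash each culture in medium at 37°C and divide it into three equal aliquots. Keep them warm until their turn, because cooling can start activation early. Equilibrate the activation medium and counting chambers at each test temperature, and use one serum pool throughout.

Stagger the starts so that you can count exflagellation centres 20 minutes after each activation, at equal cell density and over equal areas. Rotate the order of temperatures between cultures, and express each count relative to the same culture's 23°C aliquot. If the counts differ, follow up with a time course to distinguish a delayed response from a smaller one.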